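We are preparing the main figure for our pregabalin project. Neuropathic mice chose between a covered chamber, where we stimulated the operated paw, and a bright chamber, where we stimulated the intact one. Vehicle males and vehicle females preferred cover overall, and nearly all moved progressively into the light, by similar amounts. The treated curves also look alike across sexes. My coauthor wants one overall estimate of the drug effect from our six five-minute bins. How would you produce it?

The standard choice is to average the treatment effect across sexes, and its weakness is that it assumes both had avoidance to lose. When female controls stay flat while male controls climb, the average shrinks by about half, and the female drug result is inconclusive. Your vehicle animals climbed comparably in both sexes, however, and your treated curves agree too. The standard choice is right here.

Fit a mixed model to the binned percentages, with mouse as a random effect and with treatment, sex, bin and their interactions as fixed effects. Extract the change from bin one to bin six for each treatment, averaged over sex. Report the vehicle change minus the pregabalin change, with its confidence interval, as the single estimate your coauthor wants.

In the figure, give males and females different symbols so that readers can see the agreement. Include crossings and withdrawal thresholds as you normally would, since sedation or sensory relief could contribute to a smaller shift. You have no reason to change the protocol.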